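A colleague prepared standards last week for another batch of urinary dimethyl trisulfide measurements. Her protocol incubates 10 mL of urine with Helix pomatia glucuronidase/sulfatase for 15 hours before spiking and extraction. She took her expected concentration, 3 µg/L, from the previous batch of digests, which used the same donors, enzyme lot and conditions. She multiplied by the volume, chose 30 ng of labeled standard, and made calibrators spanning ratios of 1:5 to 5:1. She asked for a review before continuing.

Her calculation is sound, and she should continue. The thing to establish in a review like this is where the expected concentration came from. Trouble arises when a value for untreated urine is carried over to a digest on the grounds that dimethyl trisulfide has nothing to conjugate. Treatment can raise it roughly fifteenfold, so a spike chosen that way ends up much too small.

Her figure was measured in digests made under matching conditions. Whatever the treatment releases or forms is already included in it. The ordinary calculation, 3 ng/mL × 10 mL = 30 ng, is therefore right, and her curve covers 0.6 to 15 µg/L. Applying a further multiplier would count the increase twice and leave typical samples below the lowest calibration ratio.

She should keep adding the label after incubation so that the batches remain comparable. Any individual sample that falls off the curve can be repeated with a different spike, as usual. The worksheet is approved as written.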